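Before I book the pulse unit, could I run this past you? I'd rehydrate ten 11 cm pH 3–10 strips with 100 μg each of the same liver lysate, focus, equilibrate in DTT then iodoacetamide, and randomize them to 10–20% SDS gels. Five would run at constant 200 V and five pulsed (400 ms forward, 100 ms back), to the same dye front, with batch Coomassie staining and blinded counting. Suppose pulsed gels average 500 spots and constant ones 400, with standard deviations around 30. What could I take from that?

Let's put the gap beside the noise. With five gels per arm and standard deviations of 30, the difference of 100 spots has a standard error of about 19, giving a 95% interval of roughly 55 to 145.

Could uneven loading or focusing explain it? Strips do vary, and faint spots can slip below detection. But we use one lysate and randomize after focusing and equilibration, so that variation is already in our scatter. The better strips would have to fall into one arm by chance, which is very unlikely for a gap of five standard errors.

Could pulsing create false spots? Net forward travel is 60% of the constant rate, so the run takes roughly 1.7 times longer at equal voltage. The proteins are already reduced and alkylated, so new species are unlikely, and extra diffusion would tend to erase spots. Artificial splitting would have to add about a hundred doublets, which would be obvious on overlaid images.

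We could reasonably conclude that this pulsed protocol yields about 25% more detectable spots from this lysate, probably through sharper or better-separated spots. That needn't mean 25% more distinct proteins, since one protein can give several spots. The design supports the comparison, so we can book the unit.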